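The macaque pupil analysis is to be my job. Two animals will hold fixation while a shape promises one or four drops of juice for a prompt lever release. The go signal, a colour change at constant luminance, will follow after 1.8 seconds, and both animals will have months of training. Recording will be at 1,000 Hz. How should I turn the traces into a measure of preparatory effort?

With a well-learned delay, there is little reason to get ready early. Whatever I'm looking for may be packed into the end of the wait, and my instrument for seeing it has inertia. A late push on a slow system alters its trajectory at first, and only afterwards produces much displacement.

This is probably why, in people, average pupil size against a pre-cue baseline can show no reward effect while dilation rate shows a clear one. Monkey pupils also lag, so I suspect that an average would understate the effect of four drops, and tempt me to say that the animals prepare equally for both offers. I can't assume that human timings transfer, though.

I'll plan around the slope of the final rise, starting from the human window of about −700 to +300 ms relative to the go signal. For each animal, I'll pool both offers, find where that rise begins, and fix the start before separating them. I'll also estimate how soon the pupil responds to an unexpected colour change, and end the window before that latency. Then I'll fit straight lines to the condition averages, with mean size alongside. If my suspicion is right, slope should distinguish the offers more clearly, keep its direction under modest window changes, and be steeper when releases are faster.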